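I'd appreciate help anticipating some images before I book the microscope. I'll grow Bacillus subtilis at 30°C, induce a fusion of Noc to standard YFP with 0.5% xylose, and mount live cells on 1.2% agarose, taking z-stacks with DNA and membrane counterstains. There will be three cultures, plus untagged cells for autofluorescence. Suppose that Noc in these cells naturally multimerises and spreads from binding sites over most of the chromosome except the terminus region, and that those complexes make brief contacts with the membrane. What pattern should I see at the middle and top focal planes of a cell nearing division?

At the middle plane, you should see Noc-YFP over the two segregating nucleoids, with brighter spots along their outer edges where they meet the side membrane, and a gap at midcell. At the top plane, expect scattered spots across the cell surface above each nucleoid, again sparing the centre and the DNA-free pole tips. The spots should shift, appear and fade between exposures.

Spreading from binding sites gathers many Noc molecules into each complex, making it visible as a focus. Complexes touching the membrane appear peripheral in a central section, whereas at the top you see them face on. Near division, the origins have moved outwards and the terminus regions lie near midcell. Because those regions lack Noc, the YFP gap should be wider than the gap in the DNA stain, and the septum should form within it. Keep exposures short, since brief contacts will blur or move during a stack.

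Could standard YFP make the foci through its own tendency to dimerise? That interaction is weak, with a dissociation constant of roughly 0.1 mM, well above the roughly micromolar concentration expected for the fusion. It might slightly stabilise complexes in which Noc is already crowded, but Noc here clusters by itself, and its binding sites and membrane contacts determine where the clusters sit. The tag should therefore leave the pattern intact, with two spotted zones flanking a clear division site.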